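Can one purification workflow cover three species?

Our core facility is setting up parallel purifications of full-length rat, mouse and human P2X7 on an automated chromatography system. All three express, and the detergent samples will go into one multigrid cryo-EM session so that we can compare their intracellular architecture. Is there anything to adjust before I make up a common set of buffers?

Give the human membranes their own extraction mix, containing 40 mM dodecyl maltoside and about 17 mM cholesteryl hemisuccinate (CHS). Rat and mouse can stay at 8 mM CHS with the same detergent concentration. At that lower level, the human receptor tends to lose cytoplasmic density even though its extracellular and membrane domains still resolve. Identical buffers could thus create an apparent species difference in architecture. The minimum it needs is unknown, so classify some early images in 3D and check the share of complete receptors before comparing structures.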